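Reporter assays are meant to reveal whether a protein switches genes on. Yet a mutant of the cancer protein EWS/FLI can barely activate an isolated DNA repeat while working well on the natural promoter containing it, possibly with help from neighbouring factors. A part tested outside its surroundings can seem less capable than it is.

**Exercise.**

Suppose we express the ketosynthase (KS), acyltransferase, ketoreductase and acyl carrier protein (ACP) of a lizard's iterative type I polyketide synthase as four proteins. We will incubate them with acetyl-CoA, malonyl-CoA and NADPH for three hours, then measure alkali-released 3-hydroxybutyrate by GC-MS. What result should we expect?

**Solution.** Like the repeat, this ACP has lost its neighbours, so a blank could wrongly condemn a working KS. A bird synthase's excised ACP loads normally yet yields nothing, probably because it needs its tether. For the lizard this is only a suspicion, since many excised carriers work.

Unlike in the reporter case, a foreign part may help. Include naturally free-standing *E. coli* holo-ACP in the first assay, comparing it with the native carrier at 100 µM holo protein each. Verify carrier loading and KS priming by mass spectrometry. Product with only the bacterial carrier implicates the excised ACP. If neither works, suspect the KS fragment too, and try the intact enzyme.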